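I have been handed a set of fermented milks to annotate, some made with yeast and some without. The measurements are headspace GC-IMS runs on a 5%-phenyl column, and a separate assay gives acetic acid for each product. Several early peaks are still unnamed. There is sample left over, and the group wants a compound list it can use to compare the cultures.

I could simply match an acetic acid standard, but ethyl acetate and diacetyl together can imitate three of its peaks. The assay cannot back up that match, since IMS may miss the acid even at 700 mg/L. That figure is no universal limit, and results elsewhere are mixed, so I must check our instrument.

First I will run the acid, both aromas and ethanol individually, before naming any monomers, dimers or trimers. Ethanol can tail for 100 seconds or more at about 1.05 and 1.14 times the reactant ion drift time.

Then comes the test that matters most. Do the peaks appear in a low-yeast milk with equal or higher assayed acid? Lacking such a product, I will spike acid into a sample at matched pH. If nothing appears or grows, the acid is an unlikely source. I will then tentatively relabel only peaks matching my aroma standards, note overlaps, and report the acid from the assay. If the peaks do respond, the acid signal may be real.

I want a GC-MS cross-check too. Starting above m/z 47 to avoid ethanol would lose the acid's 43 and 45 and the ester's 43. Diacetyl should be easier to confirm.

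Only if peaks overlap, and our hardware permits, will I measure 50 ppm acid with 0.1 ppm diacetyl at drift temperatures from 60 to 140 °C. Heat moves diacetyl to shorter drift times relative to the acid, so it can leave one acid peak and land on another. I need the whole range, watching for a mixed dimer. Because noise rises with heat, I will take the lowest clean setting, perhaps near 120 °C, without assuming better sensitivity.

Finally, I will repeat the standards at that temperature and confirm separation in an ethanol-rich sample, checking ethyl acetate separately. If coelution still causes trouble, I will move to a polar column.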